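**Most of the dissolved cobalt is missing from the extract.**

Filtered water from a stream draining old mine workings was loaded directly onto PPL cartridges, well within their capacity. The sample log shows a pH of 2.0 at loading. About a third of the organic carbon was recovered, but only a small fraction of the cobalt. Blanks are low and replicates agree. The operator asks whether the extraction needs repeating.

Avoidable losses occur when fresh water is loaded near pH 8, where charged ligands carry their metals through the sorbent. Lowering the pH to 2 then improves the yield severalfold. This stream was already at pH 2, however, so its ligands were protonated and that remedy has nothing to add. Retaining about a third of the carbon is ordinary, and PPL normally captures only a minor share of dissolved cobalt. Keep the extracts, continue loading directly, and report the blank-corrected values as cobalt extractable by PPL at pH 2.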